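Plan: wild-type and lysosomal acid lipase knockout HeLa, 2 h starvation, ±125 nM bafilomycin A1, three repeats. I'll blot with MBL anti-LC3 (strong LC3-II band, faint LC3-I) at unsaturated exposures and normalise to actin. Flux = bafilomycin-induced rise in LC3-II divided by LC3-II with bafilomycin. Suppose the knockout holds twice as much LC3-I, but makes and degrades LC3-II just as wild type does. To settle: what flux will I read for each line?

If I ended up with a false difference despite even actin and unsaturated exposures, where could it have entered? Those checks wouldn't reveal the antibody's preference for LC3-II over LC3-I, so I'll follow that through the calculation.

I'll call the actin-normalised LC3-II signal V with vehicle and B with bafilomycin. Flux is (B − V)/B. Both terms measure the same molecular form, so the antibody's sensitivity to it cancels, and LC3-I never enters. Uneven recognition would matter for an LC3-II/LC3-I ratio or a total LC3 estimate, but I'm using neither. The extra LC3-I could intrude only if it bled into the LC3-II band, and even a doubled faint band should contribute little on a gel that resolves the two.

Could the larger precursor pool feed more LC3-II accumulation during the block? That would require faster lipidation, and I've supposed that production and degradation match wild type. With equally effective bafilomycin, V and B will therefore each match between the lines.

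I'll read the same flux in both, within experimental scatter, and that is the correct answer for LC3-II turnover. The absolute value isn't fixed by the information given: if bafilomycin doubles LC3-II, both read 0.5, and if it triples it, both read about 0.67. The knockout's extra LC3-I will appear, if detectable, as a somewhat stronger faint upper band, without changing its calculated flux.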